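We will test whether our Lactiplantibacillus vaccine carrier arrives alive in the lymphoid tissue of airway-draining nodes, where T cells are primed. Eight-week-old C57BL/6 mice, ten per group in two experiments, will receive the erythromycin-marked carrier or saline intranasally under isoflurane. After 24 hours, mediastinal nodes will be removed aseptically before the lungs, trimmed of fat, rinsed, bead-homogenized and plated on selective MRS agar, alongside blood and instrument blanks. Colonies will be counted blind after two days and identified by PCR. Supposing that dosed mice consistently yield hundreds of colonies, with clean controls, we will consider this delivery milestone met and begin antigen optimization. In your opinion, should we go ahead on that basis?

Hundreds of colonies need to be set against the dose. That is not stated, but if it is roughly a hundred million to a billion bacteria, the recovery is about one in a million. A trace of airway fluid could supply that many. However, removing nodes before the lungs, trimming, rinsing and obtaining clean instrument blanks make consistent carryover less likely. Blood is an even weaker explanation, since a node holds well under a microlitre and the blood cultures are clean. Selection, PCR and saline controls deal with resident lactobacilli.

I therefore accept that live carrier probably reaches the node, but I am less sure where it sits. Afferent lymph first enters the subcapsular and medullary sinuses, whose macrophages trap particles. The conduits leading into the T-cell zone admit molecules below roughly 70 kDa, a few nanometres across, whereas these bacteria measure a micrometre or more. Reaching that zone generally requires carriage by cells.

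Free bacteria can drain to the sinuses within minutes to hours, while migrating dendritic cells take roughly half a day or longer and may kill their cargo on the way. Both routes could contribute at 24 hours, but plating favours whichever leaves bacteria alive. A node's sinuses contain, at a rough estimate, thousands of macrophages, so they could easily hold the entire count with no live carrier in the lymphoid tissue beyond. Rinsing cannot clear these internal spaces, and homogenization mixes them with everything else.

I am fairly confident that the counts alone risk overstating delivery, so I would record them as viable arrival at the node and leave the stated milestone open. Before committing to antigen optimization on that basis, I would add one check: section nodes from additional dosed mice and locate the carrier against LYVE-1, CD169 and CD3 staining, using a viability-linked signal such as a bacterial reporter induced shortly before harvest.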